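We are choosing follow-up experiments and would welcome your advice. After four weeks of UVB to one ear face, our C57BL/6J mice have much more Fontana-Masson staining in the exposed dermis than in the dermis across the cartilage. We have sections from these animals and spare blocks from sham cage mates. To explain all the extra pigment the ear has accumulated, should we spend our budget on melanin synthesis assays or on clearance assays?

First establish whether the dermis as a whole contains extra pigment. In this model, the shaded side can fall below its normal level while the exposed side rises, with little change overall. A striking contrast across the cartilage could send you looking for a surplus that does not exist.

1. Stain treated and sham sections in one run and apply one threshold.
2. Outline dermis and epidermis separately on each side. Record melanin area per millimeter of ear length, and average by mouse.
3. Calculate treated-to-sham ratios, with confidence intervals, for exposed dermis, shaded dermis and both added together. Match the anatomical faces.
4. Repeat for epidermis, which can show a net gain even when dermis does not.

If the dermal sum rises, synthesis and clearance are sensible places to look for the surplus. If the faces change oppositely and the sum is steady, design the follow-up around altered distribution, including the loss.

Only one laboratory has supplied evidence for this pattern. A nonsignificant total does not prove conservation, and pigment movement across the cartilage remains undemonstrated.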